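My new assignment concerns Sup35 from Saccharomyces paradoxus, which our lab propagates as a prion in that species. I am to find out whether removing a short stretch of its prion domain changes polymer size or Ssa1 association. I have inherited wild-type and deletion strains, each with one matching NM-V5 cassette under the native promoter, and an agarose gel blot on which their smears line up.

Before trusting that blot, I have to account for NM-V5. In S. cerevisiae, a tagged NM fragment can wipe out a mutant's size shift despite single-copy expression, a native promoter and a matching mutation. It might recruit chaperones more readily, but that is unproven. The evidence covers little ground, and I do not know whether it applies to this species. Strains without the cassette will decide.

1. I will compare tracer-free wild type and mutant by SDD-AGE, using the same prion variant, matched protein levels and an antibody that recognizes both proteins. My claims about the deletion will come from this pair.

2. For pull-downs, I will build full-length versions of each allele with a small epitope between M and C.

3. I will run tagged and tracer-free pairs on one gel, accepting the tag only if it keeps the direction and approximate size of any difference. If I cannot get new strains, I will report no detectable difference with NM-V5 present and leave the deletion's effect open.

4. I will heat lysate aliquots in SDS at 53°C and 100°C and measure the Sup35 entering a polyacrylamide gel. The first signal divided by the second gives the soluble fraction, s. With the validated tag, binding is co-captured Ssa1 / [captured Sup35 × (1 − s)].

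5. If the shift is small or missing, I will deplete seeds in tracer-free cells with 3 mM guanidine hydrochloride for about 12 hours, checking the timing in this species so that I stop before curing. Then I will wash it out and count seeds during recovery. Provided conversion is unchanged, slower recovery with larger aggregates and more soluble protein points to impaired fragmentation. Steady-state counts may miss that defect, while a weakened Hsp104 allele could make it easier to see.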